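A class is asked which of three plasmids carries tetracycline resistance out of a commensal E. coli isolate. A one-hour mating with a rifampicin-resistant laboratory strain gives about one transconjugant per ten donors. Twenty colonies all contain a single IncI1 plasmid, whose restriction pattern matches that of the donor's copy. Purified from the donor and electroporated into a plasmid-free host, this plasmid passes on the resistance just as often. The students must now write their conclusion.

Report that the resistance travels on a self-transmissible IncI1 plasmid. The single recipient is adequate for this conclusion. Give the frequency as transconjugants divided by donors, state the strain and mating conditions, and show the matching digests.

More work is needed when a marker leaves a donor with several plasmids at around 10^-7 per donor or less. Selection can then pick out rare transpositions or fusions, and the recipient may influence which ones appear. In that case, one divides the colonies among two or three recipient lineages, then mates each product again from a common host to distinguish a rare rearrangement from the conjugation that follows. Evidence for this recipient effect is limited and differs between laboratories, so it should be checked by comparing recipients whenever transfer is that rare.

Here, transfer is about a million times more frequent. The plasmid arrives unchanged and moves equally well from a host with no other plasmid to help it. There is no rare event to explain, and the students can write up the data they have.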